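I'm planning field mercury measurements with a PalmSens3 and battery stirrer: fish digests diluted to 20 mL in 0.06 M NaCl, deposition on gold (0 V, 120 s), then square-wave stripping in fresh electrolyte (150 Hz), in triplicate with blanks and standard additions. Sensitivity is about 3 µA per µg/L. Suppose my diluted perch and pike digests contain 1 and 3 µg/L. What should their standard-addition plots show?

At 3 µA per µg/L, the unspiked perch and pike solutions should give blank-corrected peaks of about 3 and 9 µA. Each added 1 µg/L, equivalent to 20 ng of mercury in 20 mL, should add about 3 µA.

A portable potentiostat might seem a weak point at these concentrations. However, a 10% error in the smaller peak would require about 0.3 µA, far above the instrument's current resolution on a suitable range, and 150 Hz is well within its capability. Electrode condition and stirring should contribute more scatter than the electronics.

The digest matrix could also alter deposition or the stripping background. Standard additions correct for proportional changes in sensitivity, while stripping in fresh electrolyte removes most dissolved interferents from the measurement step. With the stated concentrations present as digested Hg(II), moderate suppression would lower the slope without moving the concentration intercept.

The plots should therefore be straight and roughly parallel, with slopes near 3 µA per µg/L. The perch line should meet the current axis near 3 µA and extrapolate to −1 µg/L, while the pike line should meet it near 9 µA and extrapolate to −3 µg/L. Additions of 1, 2 and 3 µg/L should give about 6, 9 and 12 µA for perch and 12, 15 and 18 µA for pike. The intercepts correspond to 20 and 60 ng of mercury in the respective 20 mL solutions.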